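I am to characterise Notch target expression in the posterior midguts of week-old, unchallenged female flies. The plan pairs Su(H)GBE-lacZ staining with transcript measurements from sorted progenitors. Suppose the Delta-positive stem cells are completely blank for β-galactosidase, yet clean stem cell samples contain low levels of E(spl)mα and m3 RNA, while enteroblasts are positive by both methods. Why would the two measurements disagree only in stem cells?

I should first test whether the weak expression disappears when Notch is knocked down. I expect it to, because stem cells in these guts express E(spl)mα, mβ and m3 in a Notch-dependent way, and Su(H)GBE-lacZ misses this while marking enteroblasts.

The signalling behind that expression is unsettled. It could be steady and low, or come in brief pulses. A lacZ stain will not decide, since β-galactosidase is long-lived.

To see the expression in place, I will use E(spl)mβ-lacZ, which is strong in enteroblasts and much fainter in stem cells. I will stain with anti-β-galactosidase (Cappel, 1:6,000) and identify stem cells with anti-Delta (DSHB, 1:300). Reporter-free guts at identical settings will show background, and stem cells without bright neighbours will exclude spillover.

For temperature-controlled Notch RNAi, I will cross at 18°C and shift 3- to 5-day-old adults to 29°C for 7 days, remembering that the resulting tumour cells differ from normal stem cells in state and surroundings. If the signal survives effective knockdown, I will not attribute it to Notch. If it vanishes, I will report Notch-dependent expression.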